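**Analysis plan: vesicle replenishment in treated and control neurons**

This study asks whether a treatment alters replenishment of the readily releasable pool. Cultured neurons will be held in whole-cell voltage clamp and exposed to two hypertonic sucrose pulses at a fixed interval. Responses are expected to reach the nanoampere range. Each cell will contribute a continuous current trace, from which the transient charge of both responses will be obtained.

**Outcome.** We will report second charge divided by first as relative recovery of sucrose-evoked charge at the chosen interval. We will not equate it with the fraction refilled, because sucrose can increase access resistance and thereby reduce the second current. Low scatter would not exclude this bias.

**Essential measurement.** A 5 mV hyperpolarizing step will precede each pulse by about 100 ms. Access resistance will be estimated as step amplitude over peak capacitive current. This timing captures increases that reverse before the recording ends. Resistance may roughly double within 40 s, but support for that figure is limited, so our own values will govern the analysis.

**Quality control.** Exclusion limits will be fixed before recording, and series resistance will be compensated where stable. Both resistances and their ratio will be tabulated by group.

**Sensitivity analysis.** For each response, we will multiply current I by uncompensated resistance R. Where this error is an appreciable share of the nominal driving force V, each sample will be replaced by I/(1 − I × R/V), using magnitudes. Steady-state subtraction and integration will follow. These values will remain secondary, because the formula assumes linear conductance and omits dendritic clamp errors and changes during the pulse.

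**Diagnostic check.** Recovery will be plotted against the first peak multiplied by the increase in uncompensated resistance. A downward trend will prompt recordings under partial block by a slowly dissociating receptor antagonist. Higher ratios with smaller currents would support a recording artifact.

**Group comparison.** Groups will be recorded under identical conditions and checked for similar resistance changes. We will also compare initial amplitudes, since the same increase penalizes larger currents more and could mimic a treatment effect.

**Limits.** Any claim about absolute refilling would additionally need evidence of complete depletion, with no residual receptor desensitization or chloride shift.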